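A yeast biotechnologist would naturally assume that ethanol is ethanol, however the cells come to be using it. But the ADH2 promoter, strong in cultures raised on ethanol, is weak in minimal-medium cultures that reach it by exhausting glucose, possibly because they can then make little protein. Earlier conditions leave their mark on later performance.

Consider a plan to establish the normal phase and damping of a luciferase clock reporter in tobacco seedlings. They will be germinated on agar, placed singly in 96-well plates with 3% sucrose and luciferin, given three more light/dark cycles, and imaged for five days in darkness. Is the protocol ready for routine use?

An interval of changed living conditions precedes the measurement, and organisms do not reset when recording starts. The three days in wells stand where glucose exhaustion stood for yeast. A weak, late rhythm produced by that interval could be reported as normal for tobacco.

In Arabidopsis, such cycles progressively increase damping and failed fits, and each delays phase by roughly an hour. The mechanism is unknown, and tobacco may differ, so run a pilot first. Record age-matched seedlings after zero to three cycles in the wells. Compare phase, damping and mean relative amplitude error, scoring unfitted plants as 1. Any deterioration should appear as a trend with length of stay. Then fix the shortest workable stay for every plate.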